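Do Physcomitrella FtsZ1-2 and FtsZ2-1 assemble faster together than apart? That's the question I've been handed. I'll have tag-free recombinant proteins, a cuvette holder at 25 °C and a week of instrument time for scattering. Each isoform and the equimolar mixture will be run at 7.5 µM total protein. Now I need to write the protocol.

Anyone would ask whether the mixture simply contains more protein, but the totals are equal. The open choice is the medium, and I notice that I'm about to fill it in by resemblance, using whatever suits a similar protein or looks physiological. Resemblance is weak evidence about solubility. If I guess wrong, I'll still get curves with lags and slopes, because precipitation has kinetics too.

In an Arabidopsis or stroma-like buffer, then, I might be timing three aggregation reactions. Faster clumping in the mixture would pass for cooperation, or a high background would bury a real effect.

What's known about this pair, without any explanation, is that neutral pH and higher salt both drive them out of solution. I'll keep them alkaline from the moment the cells break. All three reactions will use 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, with KOH for titration so that no inhibitory sodium gets in. I'll count the salt carried over from each stock toward that 100 mM. Then I'll start with 5 mM GTP, and compare lags only once the matching runs without GTP stay flat.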